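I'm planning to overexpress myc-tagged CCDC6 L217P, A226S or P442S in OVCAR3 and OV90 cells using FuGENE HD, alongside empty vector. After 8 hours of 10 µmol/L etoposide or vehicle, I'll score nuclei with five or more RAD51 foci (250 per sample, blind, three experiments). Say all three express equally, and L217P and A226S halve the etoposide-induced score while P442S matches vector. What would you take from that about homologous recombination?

RAD51 foci report filament assembly, so the question is what else could halve the score. FuGENE HD and plasmid DNA can stress cells and slow cycling, but every arm receives both. DMSO, the presumed solvent, is covered by the vehicle control, and fixation and staining are shared. The myc tag and protein burden are absent from empty vector, but equally expressed P442S carries both without effect. Untransfected cells would dilute a real reduction rather than create one.

Etoposide deserves more thought because both its damage and the RAD51 response depend on cell cycle phase. The two variants could lower the score by holding cells in G1, but that would require roughly halving the S/G2 fraction in both lines. Such a shift is unlikely in these p53-mutant cells with weak G1 checkpoints, and EdU or cyclin A co-staining would check it.

The likeliest reading is that L217P and A226S impair damage-induced RAD51 assembly, supporting reduced homologous recombination, plausibly through dominant interference with endogenous CCDC6. P442S shows no such interference, although endogenous protein could mask a simple loss of function. Wild-type overexpression would strengthen the dominant-negative interpretation, and a repair reporter would measure completed recombination.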